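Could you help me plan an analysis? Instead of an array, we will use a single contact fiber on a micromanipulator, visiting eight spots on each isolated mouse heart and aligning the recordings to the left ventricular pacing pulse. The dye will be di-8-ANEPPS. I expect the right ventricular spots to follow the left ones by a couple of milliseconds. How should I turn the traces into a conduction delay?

Look at every upstroke first, marking those that jump and then creep to their peak. These are common over the right ventricle, and their half-amplitude times average about 2 ms late, enough to mimic your expected delay. Moving one fiber around does not change that.

Sample at around 10 kHz and time all eight spots by the Savitzky–Golay derivative peak, which roughly halves the error. Report half-amplitude times alongside. At marked spots, call a 1–3 ms delay conduction only when the steepest downstroke of a unipolar electrogram confirms it.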